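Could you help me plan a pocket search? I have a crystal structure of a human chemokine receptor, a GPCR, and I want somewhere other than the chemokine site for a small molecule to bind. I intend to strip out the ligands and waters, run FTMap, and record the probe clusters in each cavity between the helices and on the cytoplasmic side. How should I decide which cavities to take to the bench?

The usual rule demands 16 clusters at the main hot spot, but that soluble-protein threshold rejects a sizeable minority of real GPCR allosteric pockets. Some hold only about ten. Go by rank, which usually recovers known interior sites, though its false positives haven't been compared with the cutoff's.

Run FTMap and FTSite on the seven-helix domain, and keep pockets in either program's top three. Then sum hot spots centered less than 5 Å apart in every pocket, rerank, and provisionally add newcomers to the top three. Set aside chemokine and lipid sites, and test the rest experimentally.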